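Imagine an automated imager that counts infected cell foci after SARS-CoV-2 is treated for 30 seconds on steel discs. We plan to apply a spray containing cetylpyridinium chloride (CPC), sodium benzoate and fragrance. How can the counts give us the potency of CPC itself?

Dilution-corrected counts track surviving virus, so reduction is R = log10(control/treated). The spray gives R = A + E, where A is CPC's own reduction and E is the excipients' net contribution. One reading cannot determine both, and E can be negative: benzoate weakens CPC against this virus in suspension. On steel that remains unproven, so check it directly.

Measure A using CPC alone at spray strength. Add each excipient separately, benzoate first, matching pH, soil and time and keeping foci countable. Each R − A gives that ingredient's effect. Report A as CPC's potency.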